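A dense web of links in a resting brain scan looks like evidence of widespread communication. However, the web gets denser when the analysis is allowed only a few networks. Distinct signals are probably squeezed into one time course, producing links that aren't there.

An NMR fit can similarly suggest that a peptide binds weakly. If it must give bound and free protein equal signal decay rates, when the bound rate is really higher, it shrinks the bound population instead. In each case, the analyst's constraint comes back looking like a finding.

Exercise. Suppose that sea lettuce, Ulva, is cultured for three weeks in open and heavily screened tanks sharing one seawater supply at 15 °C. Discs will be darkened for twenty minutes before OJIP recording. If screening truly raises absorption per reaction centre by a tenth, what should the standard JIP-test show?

Solution. Look for a constraint that might suit one group better than the other, because unequal errors distort a comparison. Corresponding to the network count and the equal decay rates is the rule that photosystem II units never share excitation. Corresponding to the false links and shrunken population are the fluxes, which come out low if sharing flattens the early rise.

Analogy can't tell us which tank will have more sharing. If Ulva behaves as shaded orchids seem to, the screened discs will, and their gain could appear as no change or a loss.

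The standard result therefore can't be predicted without knowing how growth light affects connectivity. Estimate it from the curvature C, which probably reflects it, using fluorescence at 50, 100 and 300 µs, 2 ms (FJ) and the maximum (Fm):

VJ = (FJ−F50)/(Fm−F50)
W = (F100−F50)/(FJ−F50)
WE = 1−[(FJ−F300)/(FJ−F50)]^(1/5)
C = (WE−W)/[VJ×W×(1−WE)]

Multiply each disc's fluxes by its own 1 + C, then compare tanks using both corrected and standard values.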